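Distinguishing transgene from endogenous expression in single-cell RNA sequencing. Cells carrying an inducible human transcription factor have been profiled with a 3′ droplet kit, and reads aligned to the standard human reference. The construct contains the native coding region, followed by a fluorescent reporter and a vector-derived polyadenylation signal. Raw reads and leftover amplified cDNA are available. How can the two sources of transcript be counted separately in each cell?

Realign the raw reads to a custom reference with the transgene added as a separate gene. A 3′ kit mostly reads the last few hundred bases before the poly(A) tail, so endogenous transcripts should give native 3′ UTR reads, while transgene transcripts give reporter and vector reads that are probably unmapped at present. This assumes the factor and reporter share one transcript, through a fusion, 2A or IRES.

- Add a contig covering the reporter through to the polyadenylation site to the FASTA, with a matching exon entry in the GTF. Include any WPRE, and the transcribed part of the 3′ LTR if a lentiviral transcript ends there.
- Leave the native coding region out of that contig, because reads matching both genes would be discarded as ambiguous.
- Rebuild and count with Cell Ranger (mkref, then count) or STARsolo.
- For the endogenous count, use the BAM file to count unique UMIs per cell in native UTR sequence absent from the construct. Treat reads confined to the coding region as unassigned, since internal priming on the transgene can produce them.

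Inspect coverage of both genes in IGV before trusting the numbers. You should see a peak just upstream of each polyadenylation site. Also check whether the rtTA or resistance transcript shares the transgene's 3′ end, because those reads could be mistaken for induction. If so, count only unique sequence. An uninduced sample, if available, shows the background from leak, and empty droplets show ambient RNA.

If counts are sparse or ambiguous, use the leftover cDNA. Run a hemi-nested PCR on about 5 to 10 ng, pairing the Read 1 adapter primer with reporter primers in one reaction and native UTR primers in another, at roughly 10 to 15 cycles per round. This preserves cell barcodes and UMIs for matching to your existing data. Use long reads if the distinguishing sequence lies far from the tail. Enrichment efficiencies will differ, so use these libraries to call positive cells and the original library to compare expression levels.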